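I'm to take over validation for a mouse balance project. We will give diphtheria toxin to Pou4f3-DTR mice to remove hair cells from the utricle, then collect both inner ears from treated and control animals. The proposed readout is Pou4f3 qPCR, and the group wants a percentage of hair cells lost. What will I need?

They want a number of cells, and qPCR will give me an amount of RNA. Those can come apart. In some toxin receptor models, mRNA from the gene driving the receptor holds steady even though the target cells die. Reports differ from lab to lab, and I don't know whether the utricle behaves that way, so I should check before treating a fold change as a kill rate. Otherwise I might call a good ablation a failure.

Having two ears makes this easy. I'll extract RNA from one utricle and fix the other, using at least three treated mice and three controls. Myosin VIIa staining will identify hair cells independently of Pou4f3. Someone else can code the samples, and I'll count matched areas, then inspect the tissue structure to be sure that the cells are really missing.

My percentage will be 100 × [1 − (treated cell density ÷ mean control density)].

If hair cells survive, I'll revisit genotypes and dosing. If counts and RNA drop together, I'll present both. If only the counts drop, I'll give the group the figure from staining.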